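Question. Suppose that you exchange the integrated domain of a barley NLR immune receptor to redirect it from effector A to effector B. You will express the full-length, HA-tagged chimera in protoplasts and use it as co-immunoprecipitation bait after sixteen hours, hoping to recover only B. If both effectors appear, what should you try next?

Model answer. The swap removes one contact, but the assay counts attachment anywhere. A second path to the same endpoint can conceal the loss of the first. In bacteria lacking the disulfide-forming enzyme DsbA, some of its targets still acquire their bonds, probably from air, and so seem not to depend on it.

The unchanged portions of the receptor might likewise hold A, making a clean switch resemble broadened recognition. In rice, an original effector can co-precipitate this way without detectable binding to the replacement domain or any response. For barley, that is a suspicion to test.

Before redesigning anything, I would make the control that belongs in the first experiment: a receptor with the domain deleted and its neighbours joined. I would test wild-type, chimeric and deleted receptors against both effectors together. If A associates elsewhere, its band should survive deletion. I would then check purified-domain binding by gel filtration and judge the switch by cell death, with any required helper NLR present. B should trigger it, while A and the no-effector control should not.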